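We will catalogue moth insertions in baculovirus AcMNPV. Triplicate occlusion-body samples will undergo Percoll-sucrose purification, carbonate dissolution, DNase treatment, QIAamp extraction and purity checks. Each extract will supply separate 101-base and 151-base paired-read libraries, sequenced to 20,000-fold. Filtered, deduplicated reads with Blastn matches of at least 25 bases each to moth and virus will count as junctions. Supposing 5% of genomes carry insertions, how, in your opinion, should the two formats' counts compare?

At equal depth, both formats cover any junction about equally often, because the shorter format compensates with more reads. What differs is the fraction of crossing reads that leave at least 25 bases on each side. A 101-base read has 52 acceptable breakpoint positions, so about 51% qualify. A 151-base read has 102, so about 68% qualify.

If 5% of genomes carry one insertion with two ends, 20,000-fold coverage gives roughly 2,000 junction-crossing reads. About 1,030 would count in the shorter format and 1,350 in the longer, before filtering and deduplication reduce both somewhat.

Could leftover moth DNA, joined to viral fragments during library preparation, supply a similar number? For a 134 kb genome, this depth means roughly 18 to 27 million reads, so real junctions make up about one read in 13,000 to 26,000. Assuming a few reads per thousand are chimeric, free host DNA would have to approach 1% of the extract to rival that. Here the occlusion bodies are gradient-purified, the released virions are treated with DNase while their genomes remain protected, and purity is checked. Only traces should survive, and an illustrative 0.01% would yield around ten false junctions against a thousand real ones. Both formats also draw on the same extracts, so neither starts with more contamination. This is too small to alter the comparison.

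The ratio is best calculated within each extract, where insertion frequency cancels out. Counting noise should be roughly 4% per paired comparison, well below the expected difference. The extra reads will reflect more efficient detection of the same insertion load.

The 151-base libraries should give about 1.3 times as many junction reads as the 101-base libraries, roughly 1,350 against 1,030 per sample.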